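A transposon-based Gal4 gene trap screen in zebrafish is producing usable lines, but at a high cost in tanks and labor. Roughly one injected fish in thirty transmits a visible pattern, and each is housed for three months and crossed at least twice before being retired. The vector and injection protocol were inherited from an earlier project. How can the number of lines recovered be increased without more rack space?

Improve the founders before they take up tank space. One in thirty is low enough that I'd suspect inefficient transposition first, then missed patterns or the vector. To separate these, run Gal4 PCR on pooled F1 embryos from about twenty founders. Few positives implicate the injections, whereas many positives with few patterns implicate the reporter or trap design.

- Refresh the injections. For Tol2, put about 25 pg each of clean plasmid and fresh capped transposase mRNA into the cell at the one-cell stage, and raise only batches that pass an excision PCR.
- Sequence the inherited vector. If it uses Gal4-FF without its own start codon, the fusions may often be too weak to detect. Inject a Gal4-VP16 version alongside, image both at three days with identical settings, and switch if it's clearly brighter. VP16 toxicity seems to be little trouble in such fusions. If the vector is otherwise sound but traps rarely, compare a proven alternative side by side. An enhancer trap yields more patterns if you don't need gene disruption.
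- Inject into UAS reporter embryos, unless the vector carries its own reporter, and raise the brightest 20 to 30% of healthy larvae, tracking whether this improves transmission.
- Validate reporter fish against a known driver, since UAS silencing hides good insertions. Screen at days 1, 3 and 5.
- Retire founders after one good clutch of 100 to 150 embryos, repeating only small clutches. House them in groups and isolate them only while awaiting results.

Pilot the changes on about 60 founders and judge them by lines per tank per month. Raise different patterns from one founder separately, since they often represent independent insertions.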